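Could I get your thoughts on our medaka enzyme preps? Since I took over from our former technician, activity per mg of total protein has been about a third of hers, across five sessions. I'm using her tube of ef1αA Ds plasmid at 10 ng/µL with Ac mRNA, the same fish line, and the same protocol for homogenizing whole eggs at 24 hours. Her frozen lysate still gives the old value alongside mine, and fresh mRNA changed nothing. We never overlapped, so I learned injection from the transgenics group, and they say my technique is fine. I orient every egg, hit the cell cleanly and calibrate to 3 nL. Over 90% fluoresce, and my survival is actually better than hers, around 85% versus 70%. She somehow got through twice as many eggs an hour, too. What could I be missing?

My best bet is that she injected into the yolk, while you inject into the cell. Your method is right for making transgenic lines, but an ef1αA Ds plasmid can give roughly three times the activity from the yolk, possibly through strong expression in the yolk syncytial layer, which counts fully in a whole-egg homogenate. Yolk injection also kills more eggs and needs no orienting, which fits both her lower survival and her speed. I am inferring what she did, so test it before switching.

The next candidate is a larger volume, which would also explain her lower survival and could accompany yolk injection. Your 90% fluorescence only shows how many eggs express, which is high at either site, so it doesn't exclude either explanation.

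Split one morning's eggs into 3 nL in the cell, 3 nL in the yolk without orienting, and about 6 nL in the yolk, with 30 to 40 each plus uninjected controls. At 24 hours, note where the fluorescence sits, expecting it mainly in the yolk after yolk injection, then measure activity and protein per egg. Repeat once and adopt whichever gives the most activity per session. If that is the yolk, inject about a quarter more eggs to cover the losses. Her old images or a short message to her might settle it sooner.

If none recovers the yield, check whether you extract more protein per egg, since extra yolk protein lowers specific activity, and whether she pooled only the brightest eggs. Then check the plasmid's concentration and integrity. Stay at 10 ng/µL, since doubling it tends to kill more eggs without adding expression.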